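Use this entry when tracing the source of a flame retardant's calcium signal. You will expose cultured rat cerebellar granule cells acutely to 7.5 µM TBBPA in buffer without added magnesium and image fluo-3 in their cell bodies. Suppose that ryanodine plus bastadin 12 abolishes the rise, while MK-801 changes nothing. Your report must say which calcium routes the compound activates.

The usual reading, store release alone, overlooks substantial NMDA receptor-dependent influx that somatic imaging misses here.

1. Image several concentrations, because MK-801 sensitivity does show at 25 µM.
2. Check negative results by measuring ten-minute ⁴⁵Ca uptake, which detects the missed influx. Pretreat for five minutes with or without 0.5 µM MK-801.
3. Subtract vehicle counts from TBBPA counts, and MK-801-alone counts from combined-treatment counts, because the blocker roughly halves basal uptake.
4. If MK-801 reduces this evoked uptake, report NMDA receptor-dependent influx alongside store release.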